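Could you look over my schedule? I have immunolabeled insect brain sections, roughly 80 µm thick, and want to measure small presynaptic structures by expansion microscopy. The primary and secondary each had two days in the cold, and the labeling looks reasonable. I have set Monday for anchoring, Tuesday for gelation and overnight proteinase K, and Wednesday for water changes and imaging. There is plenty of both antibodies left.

Use those antibodies on Wednesday, and postpone expansion by four days or more. Your current schedule risks weak images, since processing destroys some label and enlargement thins out the rest. The protease need not eliminate every binding site, so relabeling can recover substantial signal.

Clear the enzyme with PBS washes. Repeat your two-day primary exactly, wash, repeat your two-day secondary, and wash before starting the water changes. The improvement is not well quantified and may depend on the epitope, so check it against a singly labeled gel and a control that never receives primary.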